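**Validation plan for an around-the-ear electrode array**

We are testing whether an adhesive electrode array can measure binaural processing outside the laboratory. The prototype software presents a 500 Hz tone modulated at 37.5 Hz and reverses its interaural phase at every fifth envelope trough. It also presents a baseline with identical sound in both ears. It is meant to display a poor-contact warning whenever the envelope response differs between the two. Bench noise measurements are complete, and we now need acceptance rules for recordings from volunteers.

**1. Move the modulation to 75 Hz.** This change matters most. Reversals will remain at 7.5 per second, now at every tenth trough. They evoke a nonsinusoidal waveform whose fifth harmonic shares the prototype's 37.5 Hz bin, whatever the electrode or recording length. The warning could therefore appear with perfect contact. Allowing only for a drop, because isolated phase changes can suppress responses near 40 Hz, would also be unsafe, since repeated reversals may raise the peak. Near 80 Hz the harmonics should be much weaker.

**2. Match the baseline.** Baseline trials will be interleaved with reversal trials and will carry equally large phase jumps, applied identically to both ears. Monaural disruption will then be equal.

**3. Average coherently.** Each 4 s epoch will hold 30 reversals. The software will average complex Fourier coefficients and then calculate amplitudes.

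**4. Display the harmonics.** All multiples of 7.5 Hz will be shown for both conditions. Reversal-related peaks at 67.5 and 82.5 Hz will indicate that some switching energy probably reaches 75 Hz.

**5. Use the right yardstick.** Those peaks will be compared with the between-condition gap at 75 Hz. Comparing them with the full response would hide their importance. For envelope amplitude A, harmonic amplitude H and phase difference φ, the device reads sqrt(A² + H² + 2AH cos φ). A small harmonic can thus move the reading by up to its own size in either direction, and subtracting magnitudes is invalid.

**6. Provide a fallback.** If the peaks and the gap are comparable, the device will report envelope amplitude from baseline trials. Its warning will depend on nonharmonic noise and artifact rejection rates.

The expected pattern rests on sparse evidence from a mastoid channel, and overlap has not been shown directly to cause the increase. Our electrodes may see different relative phases, so we will complete steps 4 and 5 for every channel before enabling the warning.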